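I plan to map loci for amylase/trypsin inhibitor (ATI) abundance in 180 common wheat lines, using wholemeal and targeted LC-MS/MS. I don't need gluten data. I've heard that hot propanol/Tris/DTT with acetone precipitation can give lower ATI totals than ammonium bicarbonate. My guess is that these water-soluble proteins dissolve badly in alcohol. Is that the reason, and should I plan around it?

Plan around it, but nobody has pinned down the reason. Poor solubility is possible, as are losses during precipitation or digestion. In some wheat flours the propanol workflow does give lower totals, with 0.19, 0.53 and WASI markedly lower and only WCI higher. Treating all lines identically won't remove a bias that varies between them.

Labs disagree on this comparison, so start with one representative wholemeal, prepared in triplicate each way with labelled peptide standards.

For bicarbonate, extract 50 mg twice with 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8) for 30 minutes at 22°C. Spin for 25 minutes at 3,550 × g, pool the supernatants and vacuum-dry them. Run the propanol protocol alongside, correcting for any extract you leave unprecipitated. Compare totals and individual inhibitors per gram of flour.

You can choose without knowing the mechanism. Unless propanol equals or beats it for the traits you want to map, phenotype all 180 lines with bicarbonate.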